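Dear student,

A quick look at a clean gel can persuade you that an antibody Fab preparation is pure when it isn't. Some heavy chains pair with each other instead of with light chains, making inactive dimers of the expected size. Whenever a measurement gives two species the same value, the wanted one looks more plentiful than it is.

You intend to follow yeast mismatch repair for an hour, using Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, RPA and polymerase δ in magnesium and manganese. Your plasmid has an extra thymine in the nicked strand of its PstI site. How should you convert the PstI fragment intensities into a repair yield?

Repaired DNA is your proper Fab, and the counterpart of the wrong dimer is unrepaired DNA cut once in each strand. PstI happens to nick the insertion-free strand efficiently. An Mlh1-Pms1 nick opposite, within about five nucleotides, usually finishes the break, so your raw yield will be too high.

The antibody chemist can distinguish the dimers by exact mass, but you should distinguish your products by their need for synthesis. At each time point, include a tube missing only polymerase, with Msh2-Msh6 and the other nicking factors unchanged. Subtract its percent cleaved to estimate repair, and report both numbers.

A tube missing Msh2-Msh6 is no substitute, since it should lose the nicks and can gain strand displacement, overstating background. Test mispair dependence with the binding-defective Msh2-Msh6(F337A), which keeps displacement suppressed.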